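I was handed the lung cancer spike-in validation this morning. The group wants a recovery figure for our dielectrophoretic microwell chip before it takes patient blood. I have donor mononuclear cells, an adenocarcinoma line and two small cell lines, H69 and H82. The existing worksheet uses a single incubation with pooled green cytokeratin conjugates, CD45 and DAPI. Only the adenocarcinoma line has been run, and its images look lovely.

Those images tell me little about cells with sparse cytokeratin. Pooling conjugates widens isoform coverage, yet could leave nine tenths of such cells below threshold. I need several fluorescent secondaries on each primary, and they must ignore the CD45 antibody. That means IgG1 primaries, an IgG1-specific secondary and IgG2a CD45.

After trapping, fixation and permeabilisation, I will apply unlabelled CK3-6H5, AE1 and AE3 for 30 minutes, trying 5 µg/mL first. Next come three washes, 20 minutes in Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), CD45-PE 5B1 (about 1:11) and DAPI (0.5 µg/mL), and three final washes. Everything stays at room temperature in PBS, 1% BSA, 0.05% Tween 20 and Fc block.

My weakest line, unspiked cells and a no-primary control will define what counts as nucleated, cytokeratin-positive and CD45-negative. Replicate spikes near 10, 100 and 1,000 will give linearity and each line's percentage recovery, 100 × detected / spiked.

Evidence across platforms is thin, so I will compare both stains here. I will also count before staining, because dielectrophoresis holds small cells less strongly.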